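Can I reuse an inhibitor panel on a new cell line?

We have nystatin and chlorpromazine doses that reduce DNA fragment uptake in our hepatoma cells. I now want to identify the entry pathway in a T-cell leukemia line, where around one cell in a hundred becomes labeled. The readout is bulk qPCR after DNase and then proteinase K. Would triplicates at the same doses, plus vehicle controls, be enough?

When uptake is rare, a few damaged cells can contribute as much DNA as all the competent cells together. More extensive damage can push the signal to tens of times control, even after both enzymes. A drug that lowers the signal in one line may raise it in another, and triplicates would simply reproduce the artifact.

Titrate again, adding cytochalasin D and alternative drugs for each pathway. You need three numbers. Get f, the fraction that truly internalizes fluorescent DNA, from confocal images of protease-stripped controls. Get d, the fraction newly permeabilized by treatment, from an impermeant dye included during uptake. Get k by dividing DNA brightness per leaky cell by brightness per competent cell.

Your ratio to vehicle is inflated by approximately kd/f. With equal brightness, just 0.5% leakage would cancel a true halving in your line. Work well below that, switch drugs, or sort intact cells before qPCR. Then look for repeatable reductions from independent inhibitors.

This calculation has not been validated, so also count labeled cells and distrust doses that increase their frequency.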